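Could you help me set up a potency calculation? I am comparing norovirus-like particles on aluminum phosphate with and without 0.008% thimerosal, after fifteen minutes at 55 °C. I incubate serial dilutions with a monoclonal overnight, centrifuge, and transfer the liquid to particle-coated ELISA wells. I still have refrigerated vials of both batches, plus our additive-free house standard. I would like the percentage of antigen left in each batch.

Make those refrigerated vials your references, one per batch, and dilute them beside the heated material. Fit each reference to a four-parameter logistic, then reuse its top, bottom and slope only within that batch. Report 100 × reference EC50/heated EC50, using the midpoint concentrations.

The house standard could flatter your preserved batch. Centrifuging leaves thimerosal in the liquid you transfer, and it can reduce peak absorbance and reshape the curve, so lost signal gets counted as antigen. Injury to the coating or monoclonal is only suspected. Comparing your two refrigerated curves will show whether your assay is affected.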